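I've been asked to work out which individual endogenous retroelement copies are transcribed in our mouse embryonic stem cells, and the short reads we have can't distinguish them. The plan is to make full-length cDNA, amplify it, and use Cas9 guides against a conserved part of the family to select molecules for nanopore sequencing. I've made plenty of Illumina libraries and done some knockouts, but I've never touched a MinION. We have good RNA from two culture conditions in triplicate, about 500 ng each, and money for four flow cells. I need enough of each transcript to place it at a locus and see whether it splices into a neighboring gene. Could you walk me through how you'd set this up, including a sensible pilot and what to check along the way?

I'd favor hybridization capture, since cutting separates each transcript's start from the downstream gene junction. Biotinylated probes keep molecules whole and tolerate differences between copies.

Order 120-base probes tiling the family consensus, including any LTRs. Reverse transcribe 100 ng of each DNase-treated RNA with oligo(dT) and template switching, then amplify with barcoded primers for 12 to 14 cycles. Include a control without reverse transcriptase, and look for a broad cDNA peak around 1 to 3 kb. Pool, capture overnight, reamplify minimally, and take about 200 fmol into the ligation kit.

Cas9 can also give you loci and junctions, with two additions. Before dephosphorylating, block 2 µg of pooled cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µl of transferase buffer (37 °C, two hours), then heat-inactivate and bead-purify. Otherwise adapters fill the pores, probably after attaching to free 3′ hydroxyls. After cutting, expose both ends by digesting Cas9 with thermolabile protease, and inactivate it before dA-tailing.

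Spend one flow cell on a pilot with one sample per condition, barcoding enriched and unenriched portions separately. Practice loading on a spent cell, confirm at least 800 pores, and use super-accuracy basecalling. Check adapter occupancy, enrichment, read length and unique mapping. An abundant family may not need enrichment. Then run all six samples together on two cells, keeping one spare.

Identify full-length reads with Pychopper (skip this for Cas9 fragments) and splice-align with minimap2, ideally to your strain's genome. Require several uniquely placed reads in at least two replicates, discard those primed at genomic A-rich tracts, and confirm key gene junctions by RT-PCR. The youngest copies may remain indistinguishable, so report those as groups.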